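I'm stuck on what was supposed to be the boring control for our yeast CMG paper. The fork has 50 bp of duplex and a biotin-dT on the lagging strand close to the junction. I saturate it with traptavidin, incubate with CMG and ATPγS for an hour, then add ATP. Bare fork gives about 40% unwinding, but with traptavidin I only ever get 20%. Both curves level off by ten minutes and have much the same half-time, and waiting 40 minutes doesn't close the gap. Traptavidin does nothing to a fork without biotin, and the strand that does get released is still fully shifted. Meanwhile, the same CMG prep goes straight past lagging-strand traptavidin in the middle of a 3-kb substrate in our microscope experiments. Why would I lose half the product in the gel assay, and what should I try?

Most likely, traptavidin near the junction blocks CMG loading on about half the forks. A lower plateau with the same half-time suggests fewer productive complexes, with those that load passing normally. In your microscope assay, CMG loads far from the obstacle.

1. Reverse the order first. Load CMG on bare fork with ATPγS for the hour, add traptavidin for five to ten minutes, then add ATP. Run traptavidin-first and buffer-only reactions alongside. Recovery toward 40% supports a loading defect, provided a gel shift confirms that traptavidin still saturates the loaded forks.

2. Check for forks bridged by one tetramer, which may load poorly. If you see several shifted bands without CMG, add the DNA to a larger excess of traptavidin, or use monovalent streptavidin.

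3. If neither helps, move the biotin 25 to 30 bp into the duplex, since CMG can fray the junction even in ATPγS. If the deficit survives that, consider that some CMG drops off at the block, and compare the fraction of molecules that pass in your microscope data.

Add free biotin with the ATP, so that a shifted product really demonstrates bypass without removal and rebinding. For the paper, show both absolute yields and curves normalized to their plateaus.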